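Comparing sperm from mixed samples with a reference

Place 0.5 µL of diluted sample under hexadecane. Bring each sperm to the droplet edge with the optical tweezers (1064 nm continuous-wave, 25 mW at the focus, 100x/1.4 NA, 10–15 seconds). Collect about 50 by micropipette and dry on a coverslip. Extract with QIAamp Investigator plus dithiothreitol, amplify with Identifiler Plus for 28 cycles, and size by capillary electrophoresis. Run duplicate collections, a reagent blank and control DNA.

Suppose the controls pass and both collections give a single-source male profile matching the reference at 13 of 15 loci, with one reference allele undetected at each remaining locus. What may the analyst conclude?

The reference donor is included as a possible source. Fifty haploid sperm hold roughly 150 pg of DNA before extraction losses, so two missing alleles are consistent with low-template dropout. Could the trap have damaged the DNA instead? That would require substantial heating or absorption, but DNA barely absorbs at 1064 nm, and 25 mW warms water by roughly a degree or less for those few seconds. Tightly packed sperm DNA would not fragment enough to spoil amplicons of a few hundred bases, nor would damage create 13 matching loci twice. The inclusion stands, and the analyst should report it with a likelihood ratio allowing for dropout at the two incomplete loci.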